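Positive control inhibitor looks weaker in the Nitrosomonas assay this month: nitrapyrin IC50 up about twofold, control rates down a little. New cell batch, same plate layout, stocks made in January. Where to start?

Start with fresh nitrapyrin, because the January stock is my first suspect. Nitrapyrin is volatile, hydrolyses in water and sorbs to plastic, so repeated opening or storage of dilute working solutions can leave you dosing less than you think. That wouldn't explain the lower control rates, but a small dip is common with a new cell batch.

Make a stock from solid, ideally in a fresh bottle of your usual solvent, and run full old and new dilution series side by side on the current cells. Use about eight concentrations in triplicate, with matched solvent controls and a solvent-free control. Add an allylthiourea curve if you have past values for it, and repeat on the previous cell batch if any is still active. If fresh nitrapyrin restores the IC50, you're done. Store it in single-use aliquots at minus 20 °C in glass with PTFE-lined caps, and dilute just before dosing.

If both stocks look equally weak, the cells are next, especially if allylthiourea has shifted too. A batch harvested later can have less activity per cell, and adding more biomass to compensate gives nitrapyrin more to bind to. Harvest in late exponential phase, wash well, and match both density and activity to your earlier runs. Streak some on nutrient agar too, since heterotrophs add biomass without making nitrite.

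After that, check the assay conditions. Confirm the buffer pH, ammonium concentration, preincubation time and plate seal, as inhibition develops with time and a poor seal lets nitrapyrin escape. Take a few time points to confirm that controls stay linear, and check that the curve still has proper upper and lower plateaus, because a high nitrite background can shift the fit.

If all that holds, twofold may just be your variation between batches, which isn't unusual for whole cells. Keep going with a fresh nitrapyrin curve on each plate and report potencies relative to it. If the stock was at fault, your raw test compound IC50s should stand, but recheck anything normalised to nitrapyrin.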